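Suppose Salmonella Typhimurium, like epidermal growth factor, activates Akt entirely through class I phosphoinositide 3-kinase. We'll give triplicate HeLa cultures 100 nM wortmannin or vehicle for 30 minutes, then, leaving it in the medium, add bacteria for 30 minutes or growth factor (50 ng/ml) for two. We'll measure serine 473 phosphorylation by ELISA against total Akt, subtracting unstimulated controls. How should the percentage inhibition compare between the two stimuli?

My first check is dose. Wortmannin inhibits class I phosphoinositide 3-kinase at roughly 1 to 5 nM, so 100 nM is at least a twentyfold excess. A millilitre contains 100 picomoles, against well under a picomole of enzyme in a typical well, so the target won't use it up. It enters cells and reacts within minutes, making a 30-minute pretreatment ample.

What gives me pause is that wortmannin decays in culture medium, with a half-life that can be as short as roughly ten minutes. The growth factor samples are collected at 32 minutes and the infected ones at 60, when little free drug may remain. But inhibition is covalent, so enzyme already hit stays inactive, and recovery depends mainly on making new protein over hours. An extra 28 minutes might restore a few percent of the pool, with residual drug catching some of that. To make Salmonella look insensitive, a sizeable share would have to return, which I find unlikely.

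I also wonder whether the drug could lower the signal just by preventing entry. Salmonella's effector delivery and ruffling are largely wortmannin-resistant, however, so the cells should still receive the stimulus.

On the stated assumption, I expect similar, nearly complete inhibition for both stimuli, roughly 90% or more after subtracting the matching vehicle or wortmannin unstimulated control. If the growth factor response vanished while much of the Salmonella response survived, I would take that as evidence against exclusive dependence on class I kinase, since the timing would not plausibly explain it.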